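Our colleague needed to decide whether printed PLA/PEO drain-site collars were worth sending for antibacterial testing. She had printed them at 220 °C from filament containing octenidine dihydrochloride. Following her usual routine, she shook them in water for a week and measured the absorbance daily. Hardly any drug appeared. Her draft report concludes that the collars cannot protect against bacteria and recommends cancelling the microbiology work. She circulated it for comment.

Cancellation is premature. That printing temperature can strip octenidine of much of its water solubility while sparing its activity, so her readings may reflect the medium. She should heat powder to match fabrication, establish its solubility at 37 °C in 2 wt% Tween 20, and retest in enough of that solution to keep complete release at or below one-third of saturation. Most of the load may emerge. Because the evidence is slim and surfactant probably overpredicts wound exposure, she should also measure release in broth and keep the antibacterial tests.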